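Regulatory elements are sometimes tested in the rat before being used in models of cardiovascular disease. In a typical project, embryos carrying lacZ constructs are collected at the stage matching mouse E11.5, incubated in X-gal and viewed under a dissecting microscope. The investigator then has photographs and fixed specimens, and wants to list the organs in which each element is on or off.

A liver should be sectioned before it is declared negative. In mice, even an apparently clear surface pattern can omit liver activity, probably because this blood-coloured organ lies just under the heart. Rats share that anatomy, although the effect needs checking in your own specimens. Begin with elements that stain the heart or have open chromatin in fetal liver. Process into paraffin without xylene, since it can remove the blue product. Cut through heart and liver at 5 µm, then compare uncounterstained sections with the photographs and with a nontransgenic littermate.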